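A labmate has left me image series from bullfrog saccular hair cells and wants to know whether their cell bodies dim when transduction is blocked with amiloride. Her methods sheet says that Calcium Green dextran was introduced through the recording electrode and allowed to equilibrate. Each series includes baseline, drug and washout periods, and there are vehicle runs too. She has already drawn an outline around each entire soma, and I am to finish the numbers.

A hasty answer would reject her outlines and throw away half of each cell for nothing. I would crop to the basal half if these cells had been soaked in an AM ester, since that dye appears to lodge in organelles under the cuticular plate and keeps glowing after transduction stops. But she put a dextran conjugate directly into the cytosol. It cannot diffuse across organelle membranes, so that source of unresponsive light is absent, and her outlines can stay.

I will check for saturation, movement and damaged cells, and make sure the outlines omit the electrode and bundle. For each frame, I will take the whole-soma mean and subtract nearby background. The baseline average gives me F0, and the average once the drug response has settled gives me F. Then I will calculate (F − F0)/F0 for each cell and compare it with the vehicle runs. Recovery on washout will help distinguish block from bleaching. She will get those values as ordinary uncalibrated fluorescence changes.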